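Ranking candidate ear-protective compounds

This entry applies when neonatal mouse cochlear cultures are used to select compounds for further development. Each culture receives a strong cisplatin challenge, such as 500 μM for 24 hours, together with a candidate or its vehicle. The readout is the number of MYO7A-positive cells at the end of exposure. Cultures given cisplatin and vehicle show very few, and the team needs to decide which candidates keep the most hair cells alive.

Likely problem: The challenge may have removed the label and left the cells. At this dose, MYO7A can become barely detectable in intact hair cells, probably because translation is inhibited. A compound that merely maintains staining would then appear to prevent death.

Remedy: Drop MYO7A positivity as a requirement for survival. Step 3 makes the greatest difference.

1. Include untreated cultures and a cisplatin group near 100 μM, where real killing is expected. Prepare duplicates of all conditions for a further 24 hours in drug-free medium.
2. Stain for actin with phalloidin, and for DNA, MYO7A and cleaved caspase-3. Acquire confocal stacks from the stereocilia down through the supporting cell nuclei at fixed settings. Add a high-gain MYO7A pass for faint cell bodies.
3. Record a hair cell as present if its bundle or cuticular plate lies over an intact nucleus, regardless of MYO7A. Record gaps as missing, and cells with nuclear fragmentation or cleaved caspase-3 as dying.
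4. Assign each nucleus and caspase signal to its layer in orthogonal views. High doses can kill supporting cells directly below caspase-negative hair cells.
5. Express counts per 100 μm in matched regions, and list MYO7A intensity separately. Do not normalize other signals to MYO7A unless you have shown it to be stable.
6. Compare structural and MYO7A counts throughout. They should match in untreated tissue, and a MYO7A deficit after treatment reveals marker loss.
7. Examine the washout duplicates for nearly restored staining, normal nuclei and unchanged structural counts. Rank the candidates again, because an apparent benefit can disappear. If the challenge caused little true loss, repeat at a moderate dose.

Limits: Support comes from small samples of the neonatal basal turn, followed only briefly. Mechanism, lasting survival, function and adult responses remain unsettled. High-dose preservation implies no benefit for patients, whose plasma levels are only about 0.6–20 μM.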